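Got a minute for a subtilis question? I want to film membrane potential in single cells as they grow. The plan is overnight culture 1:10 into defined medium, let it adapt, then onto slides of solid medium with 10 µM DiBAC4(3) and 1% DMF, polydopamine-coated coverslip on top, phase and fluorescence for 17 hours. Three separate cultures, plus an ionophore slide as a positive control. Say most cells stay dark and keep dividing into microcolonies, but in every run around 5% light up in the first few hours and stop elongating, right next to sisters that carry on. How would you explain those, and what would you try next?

Those are most likely cells that have really depolarised and are dying or badly damaged, probably a vulnerable minority tipped over by the move onto the slide. I'd next test whether they recover and which part of the setup, if any, triggers it.

DiBAC4(3) is anionic, so polarised cells exclude it and depolarised ones brighten, as your ionophore slide should confirm. The growth arrest fits, because losing the potential disrupts energy supply and wall synthesis. Healthy sisters alongside argue against a bad patch of medium, local oxygen shortage or conditions toxic to everyone. The early timing suits handling stress better than accumulating light damage, which should worsen through the movie. It doesn't identify the trigger, though, and spontaneous events such as prophage induction could look similar.

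First, follow the bright cells to see whether they darken and regrow or lose phase contrast and lyse. Add a spectrally separate permeability stain, such as propidium iodide, to see whether depolarisation precedes membrane leakage. Then score arrest by phase alone on slides without dye and DMF, without polydopamine, and with much less illumination, changing one thing at a time. Also try cells kept in exponential growth for several more generations, since a 1:10 dilution leaves some stationary-phase history. If one change removes the 5%, you have your likely trigger. If the fraction persists throughout, I'd look at intrinsic causes, starting with a prophage-free strain.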